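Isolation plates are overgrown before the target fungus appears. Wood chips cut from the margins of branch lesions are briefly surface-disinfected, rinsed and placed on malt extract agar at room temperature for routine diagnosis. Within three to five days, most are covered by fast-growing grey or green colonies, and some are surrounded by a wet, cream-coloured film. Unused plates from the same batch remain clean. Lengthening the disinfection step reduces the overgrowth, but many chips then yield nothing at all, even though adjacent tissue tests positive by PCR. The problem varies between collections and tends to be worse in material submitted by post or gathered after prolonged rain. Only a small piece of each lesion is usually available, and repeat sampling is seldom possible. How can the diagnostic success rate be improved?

The best gain will probably come from plating smaller, cleaner pieces of inner wood on antibiotic agar, keeping the disinfection short. The pattern suggests moulds and bacteria multiplying in damp samples, with longer disinfection killing the target too.

- Disinfect the piece before cutting chips. Start with 30 seconds in 70% ethanol and one minute in 1% sodium hypochlorite, then rinse in sterile water and dry thoroughly. Pare off the surface and cut 2 mm chips from the advancing margin with a fresh sterile blade.
- Add streptomycin at 100 mg/L to agar cooled to 50°C. If the film persists, check a wet mount for yeasts.
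- Antibiotics will not stop moulds, so give each chip its own small plate and incubate at 15 to 18°C. Inspect daily, transfer slow-growing hyphal tips promptly and keep plates for four to six weeks.
- Ask for intact branch sections, collected dry, wrapped in paper and sent overnight. Refrigerate on arrival and plate within a day or two.

Try this on spare lesions first. If moulds still win, incubate some chips at 4 to 10°C, which helps with cold-tolerant targets.

Always freeze a portion before disinfection. PCR also detects dead fungus, so some positives will never grow, and a validated PCR with matching symptoms is the better primary test unless you need an isolate.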